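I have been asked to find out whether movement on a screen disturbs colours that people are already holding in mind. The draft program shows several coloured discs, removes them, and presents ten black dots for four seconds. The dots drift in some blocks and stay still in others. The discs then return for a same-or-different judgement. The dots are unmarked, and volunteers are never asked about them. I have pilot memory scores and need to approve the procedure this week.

Moving dots inside a memory delay make me pause. When people must track those dots, the arrangement treats the two tasks unequally. The colours have to outlast the whole tracking episode, and if tracking gets priority, memory can pay while tracking appears free. To test mutual interference, I would start both tasks together, show both probes together, and only then request one answer.

Here, however, nobody has anything to track. There are no targets and no dot question, so there is no second task to prioritise and no tracking cost to conceal. The dots are simply a stimulus presented during retention. The delay is also where they belong, since showing them alongside the colours could disturb encoding and muddle the question. I will keep the draft sequence.

First I will calibrate the number of discs for each volunteer with the dots still, using about 50 broadly spaced trials and 50 near threshold. I will aim for 70% correct and expect practice to bring that to about 75%, because an easy task could hide a real disturbance.

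Each trial will show the colours, then the dots for four seconds, then the test colours, with one replaced on half the trials. I will keep dot positions at least 2.5 degrees from the disc locations. Exposure time and delay will match across moving and still blocks, and I will counterbalance their order. Roughly 250 responses per condition per person is my target.

For each volunteer, I will fit a logistic regression of correctness on motion condition. The cost is logit(still accuracy) minus logit(moving accuracy), with logit(p) = ln[p/(1−p)]. I will report its confidence interval, check for ceiling performance, and see whether individuals follow the group's direction.

A reliable positive cost will mean that irrelevant motion during the delay impairs colour memory, which answers the question I was given. I can approve the procedure.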